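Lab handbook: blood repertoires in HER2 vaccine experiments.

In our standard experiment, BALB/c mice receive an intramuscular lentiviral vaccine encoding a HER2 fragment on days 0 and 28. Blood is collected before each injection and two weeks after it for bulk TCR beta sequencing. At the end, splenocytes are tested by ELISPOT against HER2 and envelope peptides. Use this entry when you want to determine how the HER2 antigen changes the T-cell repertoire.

1. Sequence an empty-vector group at every bleed, matching production, dose, route and schedule. This step matters most, because empty vector can reduce diversity roughly tenfold, about as much as vaccine. ELISPOT favoring HER2 does not excuse you, since it detects only one cytokine and only responses to the supplied peptides.

2. Add buffer-only mice to isolate handling and time. The cause of the empty-vector drop is uncertain, and its expected size rests on few animals and one platform.

3. Downsample to equal depth, because depth affects diversity. Calculate D = exp(−Σ p ln p) from clonotype frequencies p, then log10(D_after/D_before) per mouse. Attribute only the excess over empty vector to HER2. Similar drops do not mean vaccination failed, and small groups can hide modest differences.

4. Sum frequencies in bins divided at 0.01%, 0.1% and 1%. The top bin can be severalfold larger after vaccine even when diversity is similar. Judge the gap against variation between mice.

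5. Find V/J biases and shared clonotypes that recur in vaccinated mice but not controls, since these are antigen candidates. Expect little sequence overlap, even in inbred animals. As a rough bystander check, see whether clonotypes present in every baseline sample stay stable.

6. Sequence cells sorted with HER2 peptide–MHC multimers to validate candidates. Verified specificity largely removes the attribution problem, and bulk segment preferences or apparent broadening after the boost may not hold in sorted cells.

7. Restimulate cells with the whole vector preparation. This can reveal responses to other particle proteins or producer-cell residues that envelope peptides miss. It cannot replace step 1.

8. Match the claim to the controls. Without sequenced empty-vector mice, state that any narrowing and expansion followed immunization and cannot be apportioned between HER2 and the preparation. Present ELISPOT separately as evidence of HER2 immunity.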